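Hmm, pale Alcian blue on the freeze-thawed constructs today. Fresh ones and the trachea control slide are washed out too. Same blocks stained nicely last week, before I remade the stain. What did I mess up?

It's almost certainly the new stain, most likely its pH. The trachea faded too and those blocks stained well last week, so your constructs aren't to blame.

- The acid may be wrong or missing. The usual recipe is 1% Alcian blue 8GX in 3% acetic acid at pH 2.5. The pH 1.0 version uses 0.1 M HCl and stains only sulphated groups, so it can look paler. Check with a meter and match your previous recipe.
- There may be too little dye in solution. Check for a tenfold slip, as you need 1 g per 100 mL. Stir for at least an hour before filtering, since heavy blue sludge on the paper means much of it never dissolved.
- The powder may be different or degraded. If you opened another bottle, compare the dye type, content and age, as lots vary considerably.

If the pH is off, you probably have your answer. Either way, remake it and stain spare trachea sections in both batches, using three minutes in the matching acid, 30 minutes in stain and the same rinse. If both are pale, try another powder lot or a ready-made solution, with fresh xylene in case wax is lingering.

You can usually soak off the coverslips, rehydrate and restain today's slides, but cut new sections and stain them together for any intensity comparison.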